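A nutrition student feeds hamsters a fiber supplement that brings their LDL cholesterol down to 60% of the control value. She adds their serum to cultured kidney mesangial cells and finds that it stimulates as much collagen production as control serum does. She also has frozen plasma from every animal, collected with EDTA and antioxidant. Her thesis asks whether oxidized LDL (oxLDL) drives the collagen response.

Question 1. Most people would first plot collagen against cholesterol and, seeing no trend, dismiss oxLDL. What does that assume?

Answer. It assumes that the remaining LDL is no more oxidized than before. Relative to controls, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. If oxidation rose 1.7-fold, exposure would be 0.6 × 1.7, or about 1, and collagen would have no reason to change.

Question 2. Which measurement should she rely on?

Answer. She needs oxLDL per mL. She should probe equal plasma volumes with E06, an antibody against oxidized phospholipids, and with anti-apoB, including native and oxidized LDL standards. Depletion means that E06 signal falls beyond assay error and the spread among controls. E06/apoB is reported separately because it describes oxidation per particle.

Question 3. Can she assume that such an offset occurred?

Answer. No. The evidence is limited to mice whose lipoprotein secretion was briefly blocked, so she must measure it in hamsters. If oxLDL is unchanged, she needs to reduce oxidation as well before judging its role.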